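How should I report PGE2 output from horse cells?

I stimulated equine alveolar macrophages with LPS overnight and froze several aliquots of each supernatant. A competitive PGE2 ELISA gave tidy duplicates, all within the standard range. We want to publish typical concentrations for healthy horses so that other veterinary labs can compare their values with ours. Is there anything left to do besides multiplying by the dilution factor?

Values that others will use as references should come from liquid chromatography with tandem mass spectrometry (LC-MS/MS). With activated macrophages, an ELISA can read notably high, probably because its antibody also binds related cyclooxygenase products, such as PGD2 or thromboxane. Tidy duplicates cannot reveal that.

Ask a lipidomics facility to add a known 2–3 ng of deuterated PGE2-d4 per mL before extraction, which corrects for losses. They should show with authentic standards that their C18 column separates PGE2 from PGD2, since both give the same mass transition. They then convert the PGE2/PGE2-d4 peak area ratio to nanograms against a standard curve and divide by the starting volume. Include medium blanks and known PGE2 spikes.

Labs differ on whether the kits overread, so check your horse samples by dividing each ELISA value by the LC-MS/MS value from a paired aliquot. Ratios near one support the kit for these cells and this stimulus. If you can only run the ELISA, label the values "immunoreactive prostaglandins" and describe them as probable upper estimates of PGE2.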